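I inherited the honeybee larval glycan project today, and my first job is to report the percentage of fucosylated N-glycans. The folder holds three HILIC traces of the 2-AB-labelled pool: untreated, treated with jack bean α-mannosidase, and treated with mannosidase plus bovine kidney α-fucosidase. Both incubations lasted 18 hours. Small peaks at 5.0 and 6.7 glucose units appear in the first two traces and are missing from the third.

Traces like these arise because mannosidase trims exposed mannose and stalls at a capped arm. Terminal GlcNAc is such a cap, whereas core fucose offers no protection. Why, then, would adding fucosidase matter? The kidney preparation can contain up to about 0.2% β-N-acetylglucosaminidase. Over 18 hours, that could uncap a scarce glycan and let mannosidase finish it, and I would be counting fucose that was never there.

I will give a separate aliquot glucosaminidase alone, beside an untreated control. If my peaks are GlcNAc-capped and lack fucose, they should move to roughly 4.3 and 6.2 glucose units. A glycan can carry both sugars, so I also need masses, looking for 203.08 Da per GlcNAc and 146.06 Da per fucose.

Contamination remains an inference until I run our lot against a fucose-free, GlcNAc-terminated standard under the same conditions. For now, both peaks stay outside the percentage, marked "fucosylation not established", with their areas taken from the untreated trace.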